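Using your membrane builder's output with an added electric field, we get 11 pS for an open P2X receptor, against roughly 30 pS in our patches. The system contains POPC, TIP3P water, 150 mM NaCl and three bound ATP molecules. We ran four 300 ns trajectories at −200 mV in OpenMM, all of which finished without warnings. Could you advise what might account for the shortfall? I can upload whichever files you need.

The likeliest explanation is ordinary model error, since standard force fields often miss conductance two- or threefold. Your result also represents only about 16 crossings, giving a 95% interval of roughly 6 to 18 pS.

The main fixable cause is pore narrowing or lipid entry between helices, particularly in P2X structures lacking the cytoplasmic cap. Plot pore radius, hydration and cumulative crossings over time. If conduction fades, re-equilibrate with intruding lipids removed and transmembrane backbone restraints of about 1 kcal/mol/Å².

Also confirm that field times full box height equals 200 mV, remembering that 1 V/nm is 96.5 kJ/mol/nm per elementary charge in OpenMM.

If both pass, rely on relative conductances. The most useful uploads would be the PDB ID, run script, topology, one trajectory and your recording solutions.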